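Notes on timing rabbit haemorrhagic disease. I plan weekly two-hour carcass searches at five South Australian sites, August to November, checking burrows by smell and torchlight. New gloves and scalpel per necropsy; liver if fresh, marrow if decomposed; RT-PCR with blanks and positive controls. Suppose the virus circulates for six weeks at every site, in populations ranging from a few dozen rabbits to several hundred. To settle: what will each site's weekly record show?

Your record measures carcasses found, which depends on how many rabbits die as well as on whether virus is circulating. Equal search effort will not cancel that difference between sites. Many rabbits die deep in warrens, scavengers take surface carcasses, and immune adults and very young kittens often survive.

As a rough illustration, suppose a third die and you recover one in ten. A population of 450 yields 15 carcasses, enough for positives in most weeks. A population of 36 yields about one, with a roughly 30% chance of none. Recovery would have to be implausibly high for the smallest sites to reveal all six weeks.

A second error runs the other way. Viral RNA persists in marrow for weeks or longer, so an old carcass can test positive after transmission ends. This may lengthen some records, but cannot reliably fill the gaps.

Expect large sites to show a run of positives approximating the outbreak, and small sites to show isolated positives or nothing. Small sites will therefore seem to have later, shorter or absent outbreaks despite identical circulation. Record rabbit abundance, estimate each death date, and treat carcass-free weeks as unknown. To compare timing, add weekly RT-PCR of trapped carrion flies, with serology before and after the season.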